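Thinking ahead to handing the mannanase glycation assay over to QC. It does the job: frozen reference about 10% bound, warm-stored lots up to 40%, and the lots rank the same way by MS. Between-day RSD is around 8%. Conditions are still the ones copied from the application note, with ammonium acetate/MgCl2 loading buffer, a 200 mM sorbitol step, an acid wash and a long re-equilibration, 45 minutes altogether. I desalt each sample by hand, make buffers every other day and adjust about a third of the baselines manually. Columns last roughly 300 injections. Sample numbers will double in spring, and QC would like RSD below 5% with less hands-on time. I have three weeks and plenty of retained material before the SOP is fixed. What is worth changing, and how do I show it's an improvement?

I'd tackle integration, buffers and desalting.

First, reprocess existing runs with fixed windows and blank subtraction, which may remove much of the scatter. Then compare repeat injections, separate preparations and separate days to locate the rest.

If your mannanase is acidic, salt and magnesium may retain unglycated protein, inflating that 10% without changing the MS ranking. Run the reference and a warm-stored lot without MgCl2, stepping acetate down to about 100 mM. Choose the lowest reference binding that stays repeatable, checking by MS that little glycated protein flows through. Also try 400 mM sorbitol, since 200 mM can leave protein behind, and confirm that more adds no bound area.

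Ammonium acetate loses ammonia at alkaline pH, making it my main suspect for daily drift. Try 50 mM EPPS at your current pH, adding salt only if the test above shows a need, and test a two-week shelf life. Make the eluent from the same stock to reduce the baseline step.

Compare simple dilution with desalting. If formulation sugars or polyols suppress binding, use a 96-well desalting plate. Hold the column at 25 °C, and shorten re-equilibration only as far as outlet pH and the reference allow. Keep the acid wash, as 300 injections is respectable.

Choose conditions in week one, then lock them. Run old and new methods on low, middle and high lots in triplicate over six days, using frozen aliquots and including a QC analyst and a second column. Agree criteria beforehand: between-day RSD below 5% at each level, manual integration under 5%, and less hands-on time. Compare about 15 retained lots for bias and MS ranking, since a shift could affect specifications. If the new buffer disappoints, transfer just the integration and preparation changes.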